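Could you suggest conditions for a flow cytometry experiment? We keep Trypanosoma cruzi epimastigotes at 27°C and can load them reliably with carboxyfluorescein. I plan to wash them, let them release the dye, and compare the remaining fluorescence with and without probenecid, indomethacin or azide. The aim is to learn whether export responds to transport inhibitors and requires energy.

Run loading and efflux at 37°C, for 30 minutes each, with a duplicate set at 27°C. At growth temperature alone you could miss real transport, probably because controls export too slowly to separate from inhibited cells. Warming can shift several times as many cells, though your paired sets must confirm that for your strain.

Use about 7.5 mM probenecid or 600 µM indomethacin throughout, or pretreat for an hour with 40 mM azide in glucose-free PBS. Gate at each matched control's 95th percentile, subtract its positives, and confirm viability at 37°C.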